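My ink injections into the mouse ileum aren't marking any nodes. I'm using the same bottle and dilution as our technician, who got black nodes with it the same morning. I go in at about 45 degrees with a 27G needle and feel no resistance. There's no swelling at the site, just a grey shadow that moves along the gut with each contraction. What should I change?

You're almost certainly going through the wall into the lumen. A shadow that travels with contractions is ink in the gut contents, and at 45 degrees a 27G needle crosses the thin ileal wall almost immediately. Your technician's result clears the ink, so change the needle and approach.

1. Switch to a 30G needle, or 33G if available, on a Hamilton syringe. The shorter bevel is much easier to keep within the wall.

2. Lay the loop on warm, saline-soaked gauze under the dissecting scope. Hold it gently taut with a damp cotton swab so it can't roll away.

3. Enter bevel up, almost parallel to the surface and along the length of the gut. Advance 2 to 3 mm, keeping the tip visible through the serosa. Go by sight, because there is very little to feel.

4. Inject about 1 µl as a test. You want a sharply edged black blister that stays put during contractions. If you get the moving shadow, withdraw and try a fresh site a centimetre or so away.

5. Once the blister forms, give a total of 2 to 5 µl over about 15 seconds. Wait another ten seconds before withdrawing, then hold a swab lightly on the puncture to limit backflow.

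Watch the mesentery for fine dark lines running beside the vessels, and follow them towards the caecal end of the node chain. Allow 15 to 30 minutes, or whatever interval your technician uses.

If you still keep entering the lumen, inject just under the surface of an ileal Peyer's patch, where the thicker tissue is more forgiving. It's also worth having the technician watch one attempt, or press the plunger while you steady the needle, since the tip often creeps deeper as you push. You can practise raising blisters on gut from a freshly culled mouse, which gives you dozens of tries before your next live one.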